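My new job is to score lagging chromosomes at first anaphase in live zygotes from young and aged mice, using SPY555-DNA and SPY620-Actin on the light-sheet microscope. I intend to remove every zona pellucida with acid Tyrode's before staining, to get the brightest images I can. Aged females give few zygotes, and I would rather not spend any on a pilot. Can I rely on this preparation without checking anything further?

Yes, I can count on the recipe for labeling good enough to follow first mitosis. That means brief acid Tyrode's, a prompt KSOM rinse, and 1.5 hours in 500 µl of KSOM with SPY555-DNA at 1:1,000 and SPY620-Actin at 1:2,000, at 37°C in 5% CO2. Imaging is under mineral oil in KSOM with both at 1:1,500.

I still need the pilot, though. The gain over intact staining is described as large, but I don't know how much my DNA channel will get. Nor has removal been shown to leave zygotes unharmed. Stripped two-cell embryos aggregated in pairs usually make blastocysts, but that doesn't answer for first anaphase.

I can use young siblings, about 10 stripped and 10 intact, to compare stage-matched brightness above background at identical, unsaturated settings. I'll also follow mitotic timing and cleavage, with unstained controls of both kinds, and check division in my first aged batch.

If stripping clearly brightens chromosomes without disturbing division, I'll strip both age groups and set one exposure on whichever stripped group is brighter. Otherwise, both keep their zonae.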